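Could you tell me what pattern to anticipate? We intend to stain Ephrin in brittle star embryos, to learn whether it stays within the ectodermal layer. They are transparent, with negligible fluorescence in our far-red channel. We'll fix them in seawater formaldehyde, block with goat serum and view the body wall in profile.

Autofluorescence needn't trouble you, given that quiet channel. My hesitation is that one chemical preparation will supply your entire picture of where something lives. Processing can erase some features and spare their neighbours. Muscle embedded in Technovit resin, for example, can keep its filament X-ray peaks yet lose collagen's, through a mechanism still unknown.

If your ectoderm expresses Ephrin, I'd expect a tidy band of cell bodies. You might get that even if ligand-bearing projections extend well beyond it in life, and so wrongly call the protein confined.

I can only suspect this in brittle stars. In sea urchins, though, seawater formaldehyde gives persuasive ectodermal staining while losing the basal cytonemes, slender projections with most of the Ephrin signal. Ordinary buffered formaldehyde and methanol do likewise, but 20 minutes in PEM fixative preserves them.

Add a second tube of well-drained embryos, fixed for that time in at least 20 volumes of 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Compare both by phalloidin staining, looking at least 15 µm beneath the ectoderm, before interpreting any boundary.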